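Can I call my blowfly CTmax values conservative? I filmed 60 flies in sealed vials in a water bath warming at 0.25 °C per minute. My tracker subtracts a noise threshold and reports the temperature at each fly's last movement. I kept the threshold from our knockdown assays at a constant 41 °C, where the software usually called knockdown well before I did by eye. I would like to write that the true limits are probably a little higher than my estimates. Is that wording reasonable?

Each of your values comes from the last moment that pixel changes exceeded a threshold. Missed twitches make that moment early, while a single bubble after coma makes it late. Warming water plausibly produces artifacts that a constant-temperature calibration misses, so your ramp values are more likely too high, despite the early knockdown times. At your rate, a bubble eight minutes late adds 0.25 × 8 = 2 °C.

Drop "conservative". Evidence for this bias is limited and its cause is inferred, so establish the direction on your own rig:

1. Run dead flies through the whole ramp and take their maximum signal as the threshold.
2. Subtract it from activity, using 15-second bins for both, and set negatives to zero.
3. Plot activity against measured temperature and watch any endpoint well after the collapse.
4. Score some ramp videos from every treatment by eye and calculate automated minus manual CTmax. Positive differences mean overestimation.

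Until then, report relative values, name overestimation as the likelier bias, and apply no fixed correction.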